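A parasitologist would naturally assume that frozen microsporidian spores are sound if they still infect the usual nematode host. Yet they can fail in barely susceptible species that fresh spores infect. Storage probably weakens them, though whether through freezing or ageing is unknown.

A biochemist might likewise trust yeast membranes frozen in glycerol. Their proton pump loses activity nonetheless, while other enzymes sensitive to the same inhibitor leave a signal that can be mistaken for it. In both fields, a reassuring readout conceals a change during storage.

**Exercise**

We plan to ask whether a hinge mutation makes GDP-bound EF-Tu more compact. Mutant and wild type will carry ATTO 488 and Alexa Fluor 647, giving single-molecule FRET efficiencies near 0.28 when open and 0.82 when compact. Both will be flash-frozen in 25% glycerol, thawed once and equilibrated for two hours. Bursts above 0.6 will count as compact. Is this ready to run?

**Solution**

The design trusts stored samples through a readout that accepts anything in a broad window. Where storage alters a preparation, such a readout can keep working while meaning something different.

The aliquots correspond to the spores, and the window to the inhibitor test that counts the wrong enzymes. Those cases involve losses, whereas labeled EF-Tu can gain a population at 0.9–1 after thawing, despite this glycerol and flash-freezing. The cause is unknown. Because it strikes unpredictably, identical handling won't cancel it. If it made up 15% of a mutant sample, a true compact fraction of 20% would read as 32%.

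Label both proteins shortly before measuring, and keep them unfrozen and dark on ice. Record GDP and GTP-analog references for each. Treat frozen aliquots as backups, testing every one with GDP, and relabel if the fraction above 0.9 increases beyond fresh variation. Reproduce any difference in at least three measurements from two purifications.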